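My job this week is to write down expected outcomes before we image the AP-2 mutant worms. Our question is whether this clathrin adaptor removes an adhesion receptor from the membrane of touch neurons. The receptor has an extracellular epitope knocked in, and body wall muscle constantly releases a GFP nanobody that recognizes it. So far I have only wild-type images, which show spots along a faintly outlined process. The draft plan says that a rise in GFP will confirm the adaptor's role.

That prediction may be backwards. Nothing washes this label away, and those spots could be receptor that carried it inside earlier. I can't count on quenching or proteolysis to erase it. Before predicting anything, I'll compare summed spot fluorescence with the diffuse outline in wild type, and use RAB-7 and AP-2 overlap to help distinguish endosomes from surface clusters. If most light is internal, losing uptake should give dimmer neurons with fewer spots, even with extra receptor on the membrane. I'll record both total GFP and spots per micron.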